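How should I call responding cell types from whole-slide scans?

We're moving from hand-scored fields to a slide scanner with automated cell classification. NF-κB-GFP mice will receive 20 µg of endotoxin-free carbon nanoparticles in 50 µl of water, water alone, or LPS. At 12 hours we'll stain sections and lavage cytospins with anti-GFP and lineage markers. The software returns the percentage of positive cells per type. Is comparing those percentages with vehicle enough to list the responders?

A list made that way could label type II cells unresponsive while they are making neutrophil-attracting chemokines. After this exposure, anti-GFP staining can be blank although LPS controls stain well and wild-type mice show clear epithelial induction. A scanner reads the same stain, so counting more cells doesn't justify excluding the negative ones.

Collect lavage neutrophil counts and spare-lobe Cxcl1 and Cxcl5 from all the mice you stain. If LPS fails to stain, fix the staining. If particles stain above vehicle, use the scans together with qPCR. If nothing rises at all, revisit delivery, dose and timing. If inflammation rises with blank slides, or you can't check, assign responders by qPCR of isolated cells:

1. Harvest exposed and vehicle mice at 12 hours, adding macrophage collections at 3 and 6 hours.
2. Lavage the lungs. Let the recovered cells adhere for two hours and rinse twice to purify macrophages. Tnf and Il1b can rise in total lavage without rising in macrophages.
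3. Perfuse the lungs, then inflate with 1.5 ml dispase and 300 µl of 1% low-melting agarose. Digest for 45 minutes at room temperature.
4. Mince, and filter through 100, 20 and 10 µm meshes.
5. Remove leukocytes on anti-CD45 and anti-CD16/32 dishes for 30 minutes at 37 °C, then fibroblasts by 25 minutes of adherence. Keep the unattached type II cells and confirm purity by pro-surfactant protein C staining.
6. Measure Cxcl1, Cxcl5, Tnf and Il1b in both populations. Calculate ΔCt as target Ct minus the mean Ct of Actb and Hprt, and ΔΔCt as exposed minus vehicle ΔCt within a population. Fold induction is 2^(−ΔΔCt).
7. Include a positive control before calling either population unresponsive. For macrophages, instil 0.1 µg of LPS.

Build your responder list from the populations whose genes are induced, including any that the scanner scores as negative.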